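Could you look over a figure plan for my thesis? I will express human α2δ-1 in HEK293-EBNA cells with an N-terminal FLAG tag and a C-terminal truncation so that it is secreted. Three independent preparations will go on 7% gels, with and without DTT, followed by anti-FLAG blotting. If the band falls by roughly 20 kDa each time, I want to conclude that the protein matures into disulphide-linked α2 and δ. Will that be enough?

No. You should see that fall, but this secreted protein is mostly uncleaved. Its reduced main species runs faster while keeping its C-terminus and its mass, and the cause is unknown. Three preparations would only show that the shift is reproducible. Your FLAG tag cannot help, because the N-terminus belongs to the large chain whether or not δ leaves.

Build the figure around the fate of δ.

1. Change the probe, which matters most. Obtain an antibody that recognises the part of δ in your construct, or make a C-terminally tagged version.

2. Replace the 7% gel with one that retains 10–25 kDa products, such as a suitable gradient gel. Load samples with and without DTT, giving both the same heating.

3. Read where the signal goes. Expect it to stay in the lowered main band, which indicates a continuous chain. Cleavage would send it to a small band. With a C-terminal tag, you may also see a minor band around 25 kDa. That is probably δ from a small cleaved fraction, and it does not make the bulk of the preparation processed.

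4. Confirm with your FLAG-tagged material. Incubate it in PBS with and without 10 mM DTT overnight at 4 °C, desalt, and acquire linear-mode MALDI-TOF spectra in sinapinic acid.

5. Judge the reduced mass against the unreduced one, rather than against the sequence. Cleavage would remove about 11 kDa plus any δ glycans, with the exact figure depending on your truncation. Expect essentially no change.

6. If the blot indicates cleavage but the mass does not, reduction may have been incomplete. Try it again under denaturing conditions first.

Show the blot and spectra together, without assigning an exact cleaved fraction. If the main species retains δ and its mass, write that the protein is secreted largely as a single chain despite its faster migration after reduction.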